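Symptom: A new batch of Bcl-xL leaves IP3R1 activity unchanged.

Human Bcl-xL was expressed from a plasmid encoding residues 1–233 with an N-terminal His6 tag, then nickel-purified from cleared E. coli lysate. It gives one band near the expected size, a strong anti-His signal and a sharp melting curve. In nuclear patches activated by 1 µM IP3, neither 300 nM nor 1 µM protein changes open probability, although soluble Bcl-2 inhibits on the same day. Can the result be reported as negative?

Likely cause: The C-terminal anchor may have been clipped during production. Shortened Bcl-xL keeps its tag, migrates almost normally and can be more stable than the whole protein, so none of your checks excludes it. The Bcl-2 control shows only that the channel responds, because purified Bcl-2 needs no anchor to inhibit.

Remedy: Examine the batch by intact mass spectrometry or isoelectric focusing. A mass deficit approaching 2 kDa would fit cleavage near residue 218. Replace clipped material with protein from inclusion bodies or from cell-free synthesis into nanodiscs, and check again.

Before returning to the rig, challenge dye-filled liposomes with 100 nM Bax and 20 nM Bim across 8–500 nM Bcl-xL. Look for roughly half the leakage of a sample lacking Bcl-xL at a few tens of nanomolar. Then patch with 0.1, 0.3 and 1 µM validated protein and matched vehicle. Run a deliberate truncation too, since anchor dependence at the channel has had little independent testing. Report a negative only for protein shown to be whole and active on membranes.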